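A proteasome inhibitor keeps the enzyme HMG CoA reductase from being destroyed while its binding partners are collected. More enzyme is recovered, yet one real partner can come down less well, for reasons still unproven. Adding inhibitor to stimulated and unstimulated cells alike can therefore hide the binding that the stimulus induces. Any measuring aid that acts on living cells may change the difference between groups, even when all receive it.

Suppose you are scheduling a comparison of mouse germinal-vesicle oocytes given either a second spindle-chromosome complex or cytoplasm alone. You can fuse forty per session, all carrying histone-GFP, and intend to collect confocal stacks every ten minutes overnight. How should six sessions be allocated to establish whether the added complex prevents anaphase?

Here the aid common to both groups is imaging, and its effects need not subtract out. Whereas the inhibitor can conceal a difference, filming may create one, because immature oocytes with added chromosomes appear more vulnerable to it. The evidence is thin and the mechanism untested. However, such an artifact would recur in all six sessions and pass for a reproducible defect. Spend part of each session on unfilmed oocytes before blaming the transfer.

1. Divide each batch into ten filmed transfers, ten filmed shams, and ten of each left unfilmed. Match reporter, medium and timing.
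2. Score polar bodies in all groups together, and confirm segregation by chromosome spreads.
3. Calculate the sham proportion dividing minus the transfer proportion, with and without imaging. Check that batches agree.
4. Report the unfilmed deficit as the transfer's effect. Call the failure wholly imaging-dependent only if that deficit's confidence interval excludes a meaningful effect, adding sessions if necessary.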